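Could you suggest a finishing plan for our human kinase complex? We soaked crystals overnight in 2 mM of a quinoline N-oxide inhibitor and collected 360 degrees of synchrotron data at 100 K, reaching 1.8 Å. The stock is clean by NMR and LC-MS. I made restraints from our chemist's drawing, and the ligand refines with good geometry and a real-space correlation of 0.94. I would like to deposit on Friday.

Locate the oxygen before you finalize anything. In quinoline N-oxides it can migrate to carbon, apparently in the beam, most likely giving the 2-quinolone. Your analyses describe only the stock, and the wrong isomer can have tidy geometry and a high correlation. Evidence for this change is sparse, so let your own map decide.

1. Delete the ligand and nearby waters, and calculate a simulated-annealing omit map.
2. Place the fused rings using their substituents, and exclude a flipped pose.
3. Identify the ring atom joined to the oxygen density. In your current difference map, a negative peak on oxygen plus a positive peak 1.2–1.4 Å from a neighboring carbon suggests migration. The negative peak alone suggests loss.
4. If migration looks plausible, refine both isomers identically, each with its own restraints (N–O about 1.30 Å, lactam C=O about 1.24 Å). Judge by local residual peaks, oxygen B-factors relative to the ring, and hydrogen bonds. R-free is too insensitive.

Deposit whichever species the density supports under its own chemical definition, and report what you soaked in. If the maps are ambiguous, retain the N-oxide and say so.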